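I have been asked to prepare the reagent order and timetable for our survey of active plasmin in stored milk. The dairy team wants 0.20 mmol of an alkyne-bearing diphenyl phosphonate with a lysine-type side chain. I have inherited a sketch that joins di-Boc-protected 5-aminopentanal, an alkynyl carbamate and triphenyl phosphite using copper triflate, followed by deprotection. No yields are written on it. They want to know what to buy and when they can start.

My whole estimate hangs on that aldehyde. Double Boc protection is meant to stop cyclisation, but I could expect 5% at most from the condensation, perhaps because the Lewis acid strips one Boc. I will budget for 5-azidopentanal, which should give about 60–70%.

I therefore need 5-bromopentan-1-ol and sodium azide (water, 80 °C, 18 hours), Dess-Martin periodinane (dichloromethane, 0 °C to room temperature, 4 hours), the carbamate, phosphite and copper(II) triflate (dichloromethane, room temperature, 16 hours, no reductants), and polymer-supported triphenylphosphine (THF with water, about 72 hours). I must wash inorganic azide out of the ether extract before it meets dichloromethane, acid or copper, work small behind a shield, and never distil.

Taking 0.6 for the condensation and pure guesses of 0.8, 0.7 and 0.5 for substitution, oxidation and reduction, I need 0.20/0.168, or about 1.2 mmol of bromo alcohol. Even the 0.6 has little precedent, so a pilot will replace all four numbers.

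I will allow two weeks for that pilot and promise a start date only after spectra, progress curves and jump dilution are in.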